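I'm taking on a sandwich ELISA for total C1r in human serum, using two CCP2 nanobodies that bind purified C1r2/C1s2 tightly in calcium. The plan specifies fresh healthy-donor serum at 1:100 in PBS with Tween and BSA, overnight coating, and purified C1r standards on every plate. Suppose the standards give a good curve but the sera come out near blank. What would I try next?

Dead reagents would be most people's first thought, but a good curve on the same plate would clear them.

The more telling difference is that my calibrator is a free molecule, while the native target is packaged. Packaging can keep a reagent from its site, and the assay then reports absence. Something similar probably happens in mouse eggs recovering from DNA damage without microtubules: their chromosomes become disorganised, and an enzyme-based stain for DNA breaks weakens although the damage remains.

My package is C1, in which calcium holds C1r together with C1s and C1q. Tetramer binding tells me nothing about access once C1q is on. I could wrongly decide that the sera are short of C1r, or throw away a usable pair. Even a successful spike could fool me, since added protein might be seen while the native protein stays hidden.

These nanobodies can fail in serum at 1:100, probably because intact C1 screens their epitopes, and simply leaving calcium out isn't enough. My next move would therefore be chelation, with 5 mM EDTA in PBS, 0.05% Tween-20 and 0.5% BSA. I'd load the same serum at 1:100 with and without EDTA, beside purified C1r treated both ways, for two hours at 37 °C. If only the serum improves, I'll move all samples and standards into the EDTA buffer.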